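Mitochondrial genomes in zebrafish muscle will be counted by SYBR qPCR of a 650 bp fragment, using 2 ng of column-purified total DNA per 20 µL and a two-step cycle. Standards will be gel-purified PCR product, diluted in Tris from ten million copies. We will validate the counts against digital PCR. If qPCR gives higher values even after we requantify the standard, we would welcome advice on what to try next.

The proposal treats an isolated fragment as equivalent to the same fragment amid a whole tissue's DNA. Whenever calibrant and specimen have different backgrounds, they may respond differently, and knowing the calibrant's concentration more exactly will not repair that.

In long SYBR assays on microbial and soil DNA, reactions with very little total DNA can amplify less efficiently than rich ones, for reasons that remain unsettled. Your standards contain less than 0.001 ng/µL and your samples 0.1 ng/µL. If the standards lag, you would credit the muscle with too many mitochondrial genomes, and the calibration could still look sound. The evidence is thin and does not cover fish, so this is a suspicion to test.

I suggest first exporting the existing fluorescence without baseline subtraction and fitting every curve separately in LinRegPCR. Lower efficiencies in the standards would support the idea. Then rerun standards, muscle DNA and blanks with and without 0.05 ng/µL carrier throughout the master mix. Choose pUC19, whose sequence is easily checked, since salmon sperm DNA might bind primers for a fish gene. If low total DNA is responsible, carrier should bring the efficiencies together and move the counts down toward the digital values. Adopt it for all wells if it does.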